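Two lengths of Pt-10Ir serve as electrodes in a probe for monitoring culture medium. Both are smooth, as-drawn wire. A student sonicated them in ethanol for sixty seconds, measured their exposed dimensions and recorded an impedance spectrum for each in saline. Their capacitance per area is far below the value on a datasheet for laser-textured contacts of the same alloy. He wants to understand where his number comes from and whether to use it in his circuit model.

Begin at the interface, where charge on the metal is balanced by ions in solution. If each unit of true surface contributes capacitance c, then C = c × A_true. Current reaches this interface through the solution resistance and can also cross it by charge transfer. These elements form the Randles circuit, so fitting that circuit to the spectrum yields C.

Dividing by geometric area gives C/A_geo = c × (A_true/A_geo). Texturing raises the ratio in parentheses, and any cleaning that breaks off texture lowers it again. That happens on Pt-10Ir lased near 10 J/cm², where brief sonication can remove pieces as large as 5–10 µm. For such parts, CO₂ snow preserves more capacitance.

The student's wire is smooth and as drawn. Its area ratio was already near one, and it carried no fragile pillars for the bath to break. A value well below that of a textured contact is therefore expected.

He should divide the fitted C by πdL, where d is diameter and L is exposed length, adding the tip area if it matters. He can use the result and keep his cleaning routine.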